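Inside a cell nucleus, an HIV-1 capsid wears a coat of the host protein CPSF6. Antibodies cannot get through, so the capsid seems to have gone. Displacing the coat restores staining, although T cells also need methanol treatment.

Lipids spotted on a membrane can likewise seem not to bind a protein when blocking protein is applied first, possibly because it covers their small head groups. Both methods report only what the probe can reach.

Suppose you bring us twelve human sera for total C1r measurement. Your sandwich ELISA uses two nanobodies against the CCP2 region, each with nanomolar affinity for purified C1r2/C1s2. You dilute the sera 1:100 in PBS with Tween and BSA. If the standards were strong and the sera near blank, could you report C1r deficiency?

Your samples contain a binding partner that your affinity test lacked, and partners can hide an abundant target. Serum C1r sits with C1s and C1q in the calcium-dependent C1 complex. Like the capsid's coat or the blocker, this assembly probably obstructs the probes, so healthy donors could look deficient.

Such nanobodies can miss serum C1r even at 1:100, so draw no conclusion yet. Changing the order of addition won't help, since C1 arrives assembled. Dissociate it by diluting sera and standards in buffer containing 5 mM EDTA and no added calcium, then capture for two hours at 37 °C. Run serum and purified C1r with and without EDTA. A gain confined to serum would indicate unmasking.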